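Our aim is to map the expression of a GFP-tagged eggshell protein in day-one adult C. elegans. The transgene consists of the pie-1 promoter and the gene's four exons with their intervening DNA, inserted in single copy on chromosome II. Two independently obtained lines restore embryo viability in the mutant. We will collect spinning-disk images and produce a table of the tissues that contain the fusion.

Both germline and intestine will be scored. A prediction from the promoter alone ignores the native introns, where GATA-factor sites might drive gut transcription. We will scan both strands for these sites, although matches prove nothing and the effect's frequency is unknown. Whole animals will be imaged with exposures long enough for dim tissues. Before attributing gut signal to autofluorescence, we will subtract the intestinal mean of identically imaged, age-matched untagged worms. A GFP-specific remainder exceeding control variation in both lines will be tabulated as probable intestinal expression.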